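Dear student,

Seeing a tidy, highly active preparation of the bacterial complex formate hydrogenlyase, you might conclude that it was complete. Yet purification without oxygen, in an atmosphere containing hydrogen, loses nearly all of one loosely bound subunit, possibly because hydrogen weakens its attachment. A step chosen to help one part of an assembly can cost you another.

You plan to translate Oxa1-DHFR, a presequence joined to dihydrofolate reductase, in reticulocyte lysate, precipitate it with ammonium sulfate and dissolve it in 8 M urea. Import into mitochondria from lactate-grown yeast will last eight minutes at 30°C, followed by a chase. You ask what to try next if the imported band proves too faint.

Look first at the step that moves your protein out of the mixture where it was made. Such steps recover the main component while leaving weak partners behind. Your precursor corresponds to the purified complex, and targeting factors from the lysate to its missing subunit. Oxa1's strong presequence binds one of these, TOMM34, which limits aggregation and assists import. Precipitation and urea lower this precursor's import, probably by removing such help, so you could blame perfectly good mitochondria or waste time on harsher unfolding.

I would omit both steps. Keep the translation undiluted, warm the mitochondria for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, and add the lysate last, mixing immediately. Start at 1% by volume and titrate upward. Run a denatured portion alongside, digest both with 100 µg/ml proteinase K for 30 minutes on ice, and include controls without membrane potential. The untreated portion should give more protected mature protein. Save urea for substrates that do better with it.

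With best wishes,
Your mentor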